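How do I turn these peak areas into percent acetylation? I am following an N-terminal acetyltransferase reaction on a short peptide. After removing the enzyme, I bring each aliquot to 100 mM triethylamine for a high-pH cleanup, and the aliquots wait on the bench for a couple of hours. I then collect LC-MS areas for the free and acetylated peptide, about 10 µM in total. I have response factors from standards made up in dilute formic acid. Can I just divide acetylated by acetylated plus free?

Peptides that have sat in triethylamine can include a form 26.016 Da heavier than expected. The base can carry acetaldehyde, even when new or distilled, and this forms a Schiff base with free N-termini. Your acetylated product is blocked at that position, so any such loss comes from the substrate, and your ratio would overstate acetylation.

The best fix is to remove the aldehyde before it meets your sample.

1. Mix n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, giving 7–9 mM alongside your 100 mM. Leave it for 20 minutes at room temperature before adding peptide. If you plan to use an amine-reactive label, choose another base, since primary amines compete for it.
2. Check the treatment on substrate alone, prepared without triethylamine, with untreated base and with pretreated base. Only the untreated base should give the adduct. Spike another portion with acetaldehyde to show that you can detect it.
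3. Revisit your old runs at the substrate's m/z plus 26.016/z, and allow that variable N-terminal modification in any search. With trimethylamine you would use 12.000, and with tripropylamine 40.031.
4. Confirm any hit by accurate mass and fragmentation. The b ions should move while the y ions stay put.
5. To gauge exposure, multiply amine concentration by aldehyde fraction. Borrowing the rough tripropylamine figure of 0.05–0.07% gives 50–70 µM, several times your peptide concentration, though your bottle may differ and this does not predict yield. Headspace GC-MS can test the reagent more reliably than proton NMR or Schiff's color test.

Controlled evidence is limited to a few peptides in molar amine. At your concentration the effect may be small, and cleanup may reverse some of it, so let step 2 decide.

Once the adduct is undetectable, use your formula with response-corrected areas. If the old runs contain much adduct, repeat them, because you have no response factor for that form.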